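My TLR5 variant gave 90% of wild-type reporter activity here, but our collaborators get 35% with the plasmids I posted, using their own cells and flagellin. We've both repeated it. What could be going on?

My best bet is that the variant has a real partial defect and your assay is saturated. With plenty of flagellin or receptor, a weakened TLR5 can still drive an NF-kB reporter to its ceiling, so 90% and 35% could both be correct at different points on the curve. Matching nominal doses won't settle it, because flagellin potency varies with species, purity and polymerisation.

The next possibility is the cells. HEK293 lines often express some endogenous TLR5, which could supply much of your apparent variant signal. Check whether empty-vector cells respond to flagellin, and use a TLR5 knockout if they do. Lines can also differ in trafficking factors such as UNC93B1, and a protein-production line such as HEK293 EBNA can make a defective variant look normal, possibly by folding it better. Less likely, the variant is selectively poor at recognising their type of flagellin, or one plasmid was misquantified or damaged when they recovered it. Fresh, sequenced preps would fix the latter.

The quickest test is to get an aliquot of their flagellin and titrate it beside yours, from about 0.01 to 1,000 ng/ml in half-log steps, on wild type, variant and empty vector. Use your usual receptor DNA amount and tenfold less, keeping total DNA constant. For luciferase, read at about six hours and normalise to a co-transfected control. Compare EC50 and maximum response across three independent transfections. Swap raw data first, though, because fold induction and background-subtracted signal can give very different percentages if basal activity differs.

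If the defect appears at low ligand or DNA with both flagellins, it was saturation. If it appears only with theirs across the full curves, it is ligand specific. If your cells never show it, exchange cells and current plasmid preps, and compare surface and total receptor expression in both lines.

Should you still disagree, put single copies of each construct into one shared TLR5 knockout line and run the same protocol in both labs. If the variant passes only in a production line, check it in relevant cells, such as intestinal or airway epithelium, before calling it normal. Report the full curves, since a single percentage won't describe this variant well.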